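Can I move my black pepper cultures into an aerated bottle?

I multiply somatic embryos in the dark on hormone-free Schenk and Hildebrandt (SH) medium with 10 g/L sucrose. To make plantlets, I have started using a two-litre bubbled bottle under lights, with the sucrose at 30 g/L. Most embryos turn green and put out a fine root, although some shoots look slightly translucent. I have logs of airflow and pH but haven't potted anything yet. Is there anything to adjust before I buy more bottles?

Best answer: Change the sugar before buying anything. Fine roots and translucent shoots are typical of pepper converted on sucrose. The bottle looks productive, but you can expect about half of those plantlets to die during hardening, even after extra rooting on charcoal medium.

Make full-strength, hormone-free liquid SH with 30 g/L glucose and no sucrose, at pH 5.8. Grow torpedo to cotyledonary embryos at about 25°C with 16-hour days, renewing the liquid on day 15. Around day 30, put green plantlets with thick taproots straight into equal parts sand and potting soil, under moistened clear bags for 15 days. In a controlled room, nearly all should live. Leave your multiplication medium alone, because 3% glucose suppresses multiplication.

This advice rests on one laboratory's shaken flasks, so check it in your equipment. Run at least three vessels per sugar at the same airflow, and score taproot thickness, branching and glassiness. Keep whichever medium gives more hardened plants per starting embryo.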